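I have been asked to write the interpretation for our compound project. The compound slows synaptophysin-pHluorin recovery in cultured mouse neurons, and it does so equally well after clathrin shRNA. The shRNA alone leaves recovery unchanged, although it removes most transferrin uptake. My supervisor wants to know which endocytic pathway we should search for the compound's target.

My first thought is to search outside the clathrin pathway. But that assumes the shRNA disabled clathrin-dependent retrieval, and all I know is that it disabled transferrin uptake. A quarter of normal clathrin is too little for transferrin yet nearly enough for vesicles. Retrieval gives way around an eighth, and body temperature doesn't save it. Our compound could be inhibiting a clathrin route that still works.

So I need the actual protein level. I'll divide background-subtracted staining in transfected somata by that in untransfected neighbors, and push the knockdown to at least 90% loss, sampling daily from around 70%.

At each point, without compound, I'll measure transferrin uptake and the initial decay slope of (F − baseline)/(peak − baseline). Both go on a graph against residual clathrin. If retrieval fails, I'll confirm wild-type rescue, acid quenching and unchanged levels of other endocytic proteins. If it doesn't, I can claim tolerance only down to that level.

Published findings conflict, so I need our own curve. Until then, clathrin machinery stays on the candidate list.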